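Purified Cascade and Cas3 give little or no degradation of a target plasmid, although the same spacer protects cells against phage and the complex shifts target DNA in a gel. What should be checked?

My best bet is the reaction conditions, followed by inactive Cas3, since protection and binding largely clear target recognition.

Check metals and ATP first. Try 20 nM Cascade and 2 to 5 nM plasmid in HEPES pH 7.5, 50 to 100 mM KCl, 10 mM magnesium chloride and 2 mM fresh, neutralised ATP. Include 100 micromolar cobalt or nickel, which some Cas3 nucleases need, and minimise EDTA and DTT. Prebind for 15 minutes at 37 degrees, add 50 to 500 nM Cas3 and sample over an hour. Stop with EDTA, SDS and proteinase K, and look for smearing or plasmid loss against a non-target control.

The quickest diagnostic is Cas3 alone on circular M13 single-stranded DNA with different metals. No cutting points to the protein, which aggregates readily. Repurify it quickly and cold, keep any MBP tag on, discard the gel filtration void peak and freeze single-use aliquots.

If it cuts, suspect recruitment. Confirm that the plasmid is supercoiled and has the same PAM as the phage, and check Cascade for Cas8 (Cse1), which can dissociate and may need supplementing. Nicking without degradation instead points to ATP or the helicase.

If all that fails, test your exact tagged Cas3 construct for phage protection alongside a strain lacking Cas3. Type I-F Cascade alone can suppress M13, so protection may not mean Cas3 works. If both strains are protected, compare them by target plasmid transformation instead. Then move the tag or coexpress Cas3 with Cascade.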